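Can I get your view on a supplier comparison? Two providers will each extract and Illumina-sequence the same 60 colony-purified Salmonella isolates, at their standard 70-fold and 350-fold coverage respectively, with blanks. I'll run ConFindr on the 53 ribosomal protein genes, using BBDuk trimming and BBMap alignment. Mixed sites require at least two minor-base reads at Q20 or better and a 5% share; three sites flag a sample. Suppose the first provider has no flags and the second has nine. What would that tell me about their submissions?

It would tell you that nine of the second provider's submissions very probably contain more than one strain's DNA, while the first provider's show no detectable mixing.

My first thought is whether fivefold more reads simply gives sequencing errors more chances to look like alleles. With only the two-read rule it would, but you also require a 5% share. At 350-fold that means about 18 reads agreeing on the same wrong base, when Q20 errors should supply at most three or four, split among three bases. That would have to happen at three sites. At 70-fold only four reads are needed, so chance errors actually pass more easily in the shallower data. Depth doesn't explain the flags.

Since both providers received the same purified isolates, a mixture in the starting material should generally appear in both sets. That points to cross-contamination during the second provider's handling or sequencing. I'd send them the nine sample IDs, ask them to review plate positions and blanks, and request fresh extractions and sequencing.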